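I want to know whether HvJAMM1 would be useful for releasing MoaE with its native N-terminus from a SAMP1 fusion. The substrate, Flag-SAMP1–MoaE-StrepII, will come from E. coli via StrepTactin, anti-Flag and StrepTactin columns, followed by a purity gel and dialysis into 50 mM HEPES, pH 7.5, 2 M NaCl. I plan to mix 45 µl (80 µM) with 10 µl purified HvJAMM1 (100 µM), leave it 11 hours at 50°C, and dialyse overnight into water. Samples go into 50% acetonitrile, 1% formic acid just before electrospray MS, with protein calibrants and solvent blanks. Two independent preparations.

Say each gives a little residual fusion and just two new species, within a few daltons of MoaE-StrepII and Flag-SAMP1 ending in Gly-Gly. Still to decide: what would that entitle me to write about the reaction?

Let's start with what is in the tube: about 65 µM fusion and 18 µM enzyme, or 3.6 substrates per protease. The two products account for both halves of the fusion. A few daltons is tight enough to place the cut, since even one glycine adds 57 Da, and to exclude a water loss of 18 Da.

Could something else have made that cut? The alternating columns select for both tags, so we should carry in very little cleaved material. Eleven hours at 50°C and pH 7.5 may cause some deamidation, at 1 Da per site, but hardly extensive hydrolysis of one ordinary peptide bond. HEPES binds zinc poorly, and the salt suits these haloarchaeal proteins while discouraging many E. coli proteases. A contaminant would have to cut efficiently, exactly after Gly-Gly and nowhere else, which is HvJAMM1's expected specificity. Formic acid favours cleavage at aspartate and needs heat or time, while the acetonitrile mainly unfolds the proteins. Fragmentation in the source would tend to give a series of ions. None of these plausibly explains our clean pair.

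Could handling distort the amounts? Dialysis into water can unfold or precipitate halophilic proteins, the membrane can adsorb them or leak small SAMP1, and each species ionises differently. That could shift peak ratios appreciably, but it wouldn't create the matching masses.

So we can write that, in two independent preparations, HvJAMM1 cleaved the fusion hydrolytically after SAMP1's C-terminal Gly-Gly, releasing MoaE-StrepII with no residual linker and with no other products detected. That is the native N-terminus, provided the construct places it directly after Gly-Gly. HvJAMM1 therefore looks useful for this job under these conditions, although we haven't measured rate, percentage yield or MoaE activity. A gel before dialysis would quantify conversion, and a no-enzyme or EDTA lane would formally confirm the attribution.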